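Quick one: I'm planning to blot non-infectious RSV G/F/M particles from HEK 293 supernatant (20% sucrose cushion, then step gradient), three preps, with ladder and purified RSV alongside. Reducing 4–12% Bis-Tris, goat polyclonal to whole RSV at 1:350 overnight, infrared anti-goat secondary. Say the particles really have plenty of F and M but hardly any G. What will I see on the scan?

Let's start with what runs where. Reduction splits mature F into F1 at roughly 50 kDa and F2 at roughly 20 kDa or below, with any uncleaved F0 near 70 kDa. M runs near 28 kDa, and glycosylated G forms a broad smear around 80 to 100 kDa.

Next we ask whether brightness tracks amount. A whole-virus polyclonal sees each protein with different sensitivity, and denaturation destroys many F epitopes, so plentiful F can give a modest band. We would only lose it if the serum had almost no antibodies to linear F epitopes, which is unlikely and would show in the virus lane too. Comparing each protein with its counterpart in that lane cancels most of this bias. The cancellation is less exact for G, whose glycosylation depends on the producer cell and whose sequence varies by strain. That could shift the smear and alter its intensity, but would hardly make a trace look abundant.

We should also consider passengers, because vesicles and medium proteins can follow particles through sucrose. The serum might recognise host proteins or albumin near 66 kDa, and anti-goat secondaries can recognise bovine IgG, whose chains run awkwardly close to F1 and M. However, fetal serum contains little IgG, and the cushion and gradient remove most soluble protein. With abundant F and M, we would expect minor extra bands at most. A mock preparation and a secondary-only strip would identify any that look suspicious.

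So we should see, in all three preps, an F1 band near 50 kDa and a clear M band near 28 kDa, with little or no G smear. We may also get faint F0, while F2 will probably be weak or invisible. The purified RSV lane should show a much more evident G smear, plus N near 43 kDa and P near 33 kDa, which our particles lack.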